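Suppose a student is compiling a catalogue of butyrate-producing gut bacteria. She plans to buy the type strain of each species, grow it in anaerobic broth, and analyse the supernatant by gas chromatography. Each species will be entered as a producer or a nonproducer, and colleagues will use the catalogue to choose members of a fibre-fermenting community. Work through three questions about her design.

**1. What could a quickly assembled catalogue get wrong?**

It could exclude a whole species because one isolate lacks the activity. Formate in *Gardnerella vaginalis* shows how this happens. The type strain, ATCC 14018, gives no detectable formate in anaerobic broth, yet UPII 315-A of the same species secretes it. That does not show that any of her gut strains is unusual for butyrate, or that type strains are especially prone to losing pathways. It gives her a reason to check before turning a strain result into a species entry. More replicates of the same isolate cannot settle the matter.

**2. How should she test a stock?**

She should grow it alongside a known butyrate producer, preferably of the same species, in the medium intended for the community. Each needs triplicate anaerobic cultures, with uninoculated medium incubated beside them. She can start with 37°C for 48 h and allow longer for slow growers. She then reads OD600, measures supernatant butyrate against standards, and subtracts the medium blank, since some broths already contain fatty acids.

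The comparison is informative only when both organisms grow well and the control makes butyrate. If either requirement fails, she should correct the conditions and repeat it. A negative from a valid run is entered as "not detected in this strain in this medium." She should examine independent isolates before saying more about the species. A positive shows that the species includes a producer, although other members may yield quite different amounts.

**3. Which strains should go into the community?**

Any stock that makes butyrate in the intended medium qualifies. Where her first choice fails, the first replacement to try is the producing control. She should recommend confirmed producers by strain number, preferring the type strain only when the candidates are otherwise equally suitable.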